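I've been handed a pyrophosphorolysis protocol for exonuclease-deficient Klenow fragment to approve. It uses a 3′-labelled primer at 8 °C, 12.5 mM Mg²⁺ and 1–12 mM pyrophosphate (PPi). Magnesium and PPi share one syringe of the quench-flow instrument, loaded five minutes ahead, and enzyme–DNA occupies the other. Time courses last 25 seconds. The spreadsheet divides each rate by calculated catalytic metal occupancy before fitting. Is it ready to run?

Proofreading could also remove the label, but this enzyme lacks that activity.

What bothers me is timing, both in the syringe and in the enzyme's cycle. An overloaded solution lasts only until solid forms, so waiting wastes the usable interval. And a correction that applies to one step applies in full to the overall rate only if that step controls it.

Mg-PPi precipitates above roughly 5 mM, in about 30 seconds, so five minutes in the syringe would probably leave the upper points short of substrate and too slow. The spreadsheet would then raise those same points, perhaps without justification. The errors might even combine into a convincing curve. T7 DNA polymerase stays hyperbolic with PPi nearly equal to total Mg²⁺, probably because nucleotide release is far slower than chemistry. I don't know that Klenow does the same.

It isn't ready. I'll move PPi to the enzyme–DNA syringe, free of magnesium, once I've confirmed that it doesn't bind without metal. The other syringe will deliver Mg²⁺ and 20 µM matching unlabelled dNTP. I'll time turbidity at 8 °C and run a pilot to see whether several half-lives fit before it appears. If Klenow is too slow, I must stay below the solubility limit.

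I'll also remove the automatic division and fit the raw rates. If the early rates drop at high PPi, I'll repeat with more Mg²⁺, which should restore them if depletion is responsible.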